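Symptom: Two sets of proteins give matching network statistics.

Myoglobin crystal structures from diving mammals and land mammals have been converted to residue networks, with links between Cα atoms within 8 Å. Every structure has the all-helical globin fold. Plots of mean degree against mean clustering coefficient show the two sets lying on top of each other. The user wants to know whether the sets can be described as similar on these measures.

Overlap is normally reported as similarity, a reading that can mislead when helical proteins are being compared with sheet proteins. In that comparison, an 8 Å cutoff creates triangles in both and conceals a difference that appears near 5.5 Å. Here, however, both sets share the globin fold, so there is no contrast between helix and sheet for a tighter cutoff to uncover. Keep the networks you have. Show both distributions, and report that the two sets have similar mean degree and clustering at 8 Å.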